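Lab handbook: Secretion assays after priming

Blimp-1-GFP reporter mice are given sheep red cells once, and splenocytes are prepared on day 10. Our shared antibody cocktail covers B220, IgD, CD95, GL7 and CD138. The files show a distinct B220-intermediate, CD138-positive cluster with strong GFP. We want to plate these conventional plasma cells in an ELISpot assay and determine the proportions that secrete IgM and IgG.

This cluster arises because activated B cells raise Blimp-1, gain CD138 and reduce B220 as they become antibody secretors. At day 10, most are unmutated and probably come from the extrafollicular response.

Gating needs extra care when one is seeking mutated cells leaving the germinal center. Those cells appear to lose GL7 as Blimp-1 rises, so a GL7-high gate misses some. Here the target is the conventional plasma cell population and the readout is secreted isotype. Neither depends on GL7 or mutation status, so use the usual plasma cell sort.

1. Gate live single cells, because dead cells and doublets distort the number plated.
2. Select the B220-intermediate, CD138-positive cluster, since it defines the population of interest.
3. Confirm bright GFP against a wild-type sample, which supports plasma cell identity.
4. Sort into medium and plate promptly, because plasma cells survive poorly outside the animal.
5. Seed known numbers at several dilutions in IgM and IgG wells so that spots remain countable, then divide spots by cells plated for each isotype.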